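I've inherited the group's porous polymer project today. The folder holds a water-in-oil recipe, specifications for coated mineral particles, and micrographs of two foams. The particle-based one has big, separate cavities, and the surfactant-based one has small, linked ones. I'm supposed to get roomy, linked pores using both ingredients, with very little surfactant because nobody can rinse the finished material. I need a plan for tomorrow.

My first instinct is to put everything in the oil and run the centrifugal mixer. But surfactant could change the particles' wettability and cost me the emulsion. Saving it until the end is tempting too, although so little might never get through the particle shells. I could have a perfectly stable emulsion that cures shut.

So I'll add it while one portion of water is still waiting. By then most particles should have settled onto droplets, and the remaining water should make new surface for the surfactant.

I'll use the mixer only to disperse particles and initiator, since it may not emulsify this system. I'll set aside some monomer to dilute the surfactant weight for weight, and measure out three lots of aqueous phase. Two get shaken in by hand, one after another, in 25-second bursts. Then come the diluted surfactant, the last lot, more shaking and the cure.

Other groups have had uneven results, so I need my own check. I'll make equal-dose batches with surfactant first and last, then fracture all three and look for windows by electron microscopy.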